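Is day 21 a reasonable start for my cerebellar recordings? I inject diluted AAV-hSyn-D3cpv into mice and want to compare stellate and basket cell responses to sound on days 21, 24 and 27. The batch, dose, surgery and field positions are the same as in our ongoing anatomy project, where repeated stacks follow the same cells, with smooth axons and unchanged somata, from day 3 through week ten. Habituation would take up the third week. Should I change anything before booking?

Compare your final session with how long cells stay intact under your exact preparation. You finish on day 27, and your own stacks extend to about day 70, so book the dates you proposed.

The three-week wait fails when a local injection of this virus damages nearby interneurons early. With concentrated stock, they can be bright by days 3–4 yet usable only until around day 6, or day 12 with mannitol. In that situation you would train beforehand and count backward from the deadline. Those figures are not universal, though, and lower titers may permit much longer imaging.

You have the evidence that settles it: the same cells, at the same dose and location, keep their normal structure far beyond your last session. Brightness alone would not have shown that.

Inject as usual, let the mice recover, habituate in week three, and record on days 21, 24 and 27. Take your normal reference stack each time to match cells. You needn't add mannitol or rush training. Revisit the timing if you change the batch or dose.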